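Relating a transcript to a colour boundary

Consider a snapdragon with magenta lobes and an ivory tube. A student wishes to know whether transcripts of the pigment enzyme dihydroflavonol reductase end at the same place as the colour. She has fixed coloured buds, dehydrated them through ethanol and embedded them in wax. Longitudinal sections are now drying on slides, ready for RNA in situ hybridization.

These slides should visit the microscope before the dewaxing bath. Although soluble, snapdragon anthocyanin can withstand embedding, only to disappear in the treatments that follow. Photograph each unstained section through its wax and confirm that the boundary shows. After detection, photograph that field again and superimpose the images using anatomical features, never the boundaries under comparison. This largely avoids the distortion involved in mapping a whole flower onto a thin slice. How faithfully retained pigment keeps its position is unmeasured, so check fresh tissue before claiming agreement within a few cells.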